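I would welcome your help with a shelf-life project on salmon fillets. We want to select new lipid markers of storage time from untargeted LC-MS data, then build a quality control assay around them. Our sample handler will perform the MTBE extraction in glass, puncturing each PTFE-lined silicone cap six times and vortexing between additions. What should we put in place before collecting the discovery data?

Address the caps first, because this handling releases intense polysiloxanes from silicone-backed septa into your pool of candidate markers. Unbacked PTFE discs lower those peaks over 100-fold. Use a conical side-port needle with them, as blunt needles sometimes punch out fragments. Discs won't reseal, so check evaporation by weighing a pierced vial of solvent over your longest delay. Run fish-free blanks through all six punctures and the vortexing with each closure, comparing peaks 74.019 Da apart. If discs reduce them sharply, collect your discovery data with discs and that needle.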